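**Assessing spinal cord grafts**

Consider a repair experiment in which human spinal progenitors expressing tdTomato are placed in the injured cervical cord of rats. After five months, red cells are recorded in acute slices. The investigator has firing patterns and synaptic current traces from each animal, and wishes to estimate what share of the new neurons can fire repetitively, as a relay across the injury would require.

Simply tallying the recordings assumes that red cells represent all grafted neurons. Yet differentiation can shut down a transgene, even at a safe harbor such as AAVS1. If the most developed neurons lose their color, the tally understates the graft's capabilities. Support for this effect is qualitative and rests on few animals, so its size must be established locally.

Stain sections for human nuclear antigen and NeuN. Mark double-positive cells with the red channel off, then reveal their native tdTomato. For each rat, calculate f, the fraction bright enough to target, using a threshold matched to live slices. Avoid amplifying tdTomato with antibodies, which exposes cells invisible at the rig.

If v is the proportion of visible neurons that fire repetitively and u is that of invisible neurons, the overall proportion is f × v + (1 − f) × u. Measure u by patching unlabeled cells with a contrasting dye and verifying afterward that they are human neurons. Otherwise, set u to zero and then one to obtain bounds, and attribute the recordings to tdTomato-positive cells alone.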